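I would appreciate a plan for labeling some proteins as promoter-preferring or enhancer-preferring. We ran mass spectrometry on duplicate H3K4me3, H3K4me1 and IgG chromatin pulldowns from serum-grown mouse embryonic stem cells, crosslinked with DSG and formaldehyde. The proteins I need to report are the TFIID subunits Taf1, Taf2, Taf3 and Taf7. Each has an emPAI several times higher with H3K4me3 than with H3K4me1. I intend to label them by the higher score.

Your approach is right for these proteins. Comparing the two scores becomes misleading when a protein spreads around repressed promoters, as Polycomb subunits do. The fragments it occupies then carry similarly little of both marks, giving a near tie that can turn PRC2 into an apparent enhancer binder. Your list contains only TFIID subunits, which concentrate at active promoters, where H3K4me3 is abundant. Their wide margins fit that location.

Average the duplicate emPAI values and confirm that each protein is at least fivefold above IgG. Call those that pass promoter-preferring, and put the H3K4me3/H3K4me1 ratio beside each call so readers can see its strength. None needs a warning flag or an ambiguous label.

If suitable ChIP-seq is available, you can make the routine check of correlating each protein's binned signal with both marks, expecting the better match with H3K4me3. Word the result as a preference, since it does not exclude some binding elsewhere, and go ahead with your table.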